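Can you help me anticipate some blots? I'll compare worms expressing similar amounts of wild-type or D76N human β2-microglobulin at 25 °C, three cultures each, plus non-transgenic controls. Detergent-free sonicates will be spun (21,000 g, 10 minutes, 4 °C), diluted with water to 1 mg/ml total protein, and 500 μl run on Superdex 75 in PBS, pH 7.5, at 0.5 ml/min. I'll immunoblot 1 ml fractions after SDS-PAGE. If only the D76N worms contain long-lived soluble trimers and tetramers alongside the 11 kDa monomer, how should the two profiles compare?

Let's follow a trimer or tetramer, roughly 35 or 47 kDa, out of the worm. Sonication without detergent releases soluble protein, and the spin removes debris and large aggregates. Ten minutes at 21,000 g is far too little to pellet assemblies this small, so they stay with the monomer. Any insoluble D76N is left behind, which could lower its total signal without removing the species we want.

Next we dilute with water and run into PBS. Could the oligomers fall apart? A rapidly exchanging complex could, and both profiles would then look monomeric. But ours are long-lived, and they need only survive handling and roughly twenty to thirty minutes on the column in a mild buffer. We might see some trailing, but wholesale dissociation is unlikely.

Both sizes fall within the separating range of Superdex 75. Assuming the usual 24 ml column, we would expect them at roughly 10 to 11 ml and the monomer at roughly 13 to 14 ml. Our 1 ml fractions can separate those regions, although they will not resolve trimer from tetramer. Fractionation also dilutes each species severalfold, so a very minor oligomer population could need a longer exposure or equal concentration of all fractions.

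Finally, heating in SDS sample buffer should dissociate noncovalent assemblies. That loses us nothing, because the fraction number has already recorded their native size.

So we expect both strains to show a late monomer peak, with D76N alone showing an additional peak or shoulder about two to four fractions earlier. Those early fractions should mainly give an 11 kDa band on the blot, with higher bands only if the oligomers resist the sample buffer. For similar soluble totals, the D76N monomer peak will be correspondingly weaker, and the non-transgenic controls should show no specific signal.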